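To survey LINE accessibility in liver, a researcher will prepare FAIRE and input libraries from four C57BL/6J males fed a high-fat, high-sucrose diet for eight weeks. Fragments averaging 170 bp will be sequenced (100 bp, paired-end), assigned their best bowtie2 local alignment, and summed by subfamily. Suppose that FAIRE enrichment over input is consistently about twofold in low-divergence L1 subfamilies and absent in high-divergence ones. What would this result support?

The first thing I would weigh is that young L1 copies are nearly identical, so many fragments cannot be assigned to their true locus, whereas old copies map more uniquely. That would matter greatly for claims about individual elements, or if you discarded ambiguous reads. But you are keeping the best alignment and summing by subfamily, so a fragment placed on the wrong copy usually still lands in the same subfamily or a close relative. The input passes through the same alignment, which largely cancels differences in mappability and copy number, and your mice are the reference strain. To create a twofold enrichment, mapping would have to treat FAIRE and input fragments from the same sequences very differently. With similar fragment lengths, that is unlikely. Exchange between close relatives could blur their ranking, but should not create the contrast between young and old.

I would also consider base composition, since young mouse L1s more often retain their GC-rich promoters and PCR can favour or penalise these. Input corrects for this too, provided the libraries are amplified similarly. A residual bias would need to be large and consistent across all four mice, and you can check for it by looking at GC-matched regions outside L1s.

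The result would therefore support the reading that young L1 subfamilies are, on average, more accessible, or more nucleosome-depleted as FAIRE measures it, than old ones in the livers of these mice. The twofold figure is an aggregate relative to the genomic background, so it could reflect modest opening of many copies or strong opening of a few, and the old subfamilies may still contain individual open sites. It would not identify which copies are open or show that they are transcribed, and attributing the pattern to the diet would require a control-diet group.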